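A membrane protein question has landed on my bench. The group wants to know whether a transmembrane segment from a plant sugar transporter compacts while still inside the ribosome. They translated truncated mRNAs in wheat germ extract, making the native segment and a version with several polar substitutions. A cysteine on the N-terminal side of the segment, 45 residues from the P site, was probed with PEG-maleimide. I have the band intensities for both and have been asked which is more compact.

Ordinarily one takes less PEG attachment to mean deeper burial, but this assumes that both chains label equally well once exposed. Cysteines beyond the tunnel can plateau at a different level in each construct. If the extended version happens to have the lower plateau, I would credit the wrong segment with compaction.

I will therefore move the cysteine inward in five-residue steps to about 20, keeping the truncation point and labelling conditions fixed. I will also add sites beyond 45 until each curve is clearly flat. At every site, I will take shifted signal over total signal and express it relative to the flat outer part of the same curve. The two positions that bracket one half mark the edge of protection. Whichever version hides more residues is the more compact.

The evidence for unequal plateaus comes from one bacterial peptide, so my outer positions will have to show whether it happens here. Nor can I borrow bacterial boundaries for wheat ribosomes. I will run known compact and extended chains alongside.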